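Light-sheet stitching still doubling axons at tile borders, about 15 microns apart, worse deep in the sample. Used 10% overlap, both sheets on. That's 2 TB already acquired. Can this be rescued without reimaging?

Yes, very probably, provided you kept the raw tiles. Doubling that worsens with depth usually means refraction has distorted neighboring tiles differently, so simple translation cannot align them throughout the stack. The other main candidate is that your two sheets are offset.

To tell them apart, open one raw tile at a bad, deep border. If axons are single there, the problem is registration. If you saved the illumination sides separately, compare the same axon in each, since a jump between them points to sheet misalignment.

For registration, use BigStitcher on a two-by-two block of the worst tiles. Verify the voxel size, run translation stitching, then refine with interest points and an affine model, starting at two to four times downsampling. Add non-rigid fusion if doubling remains. Ten percent overlap is tight but usually workable, and an autofluorescence channel can supply landmarks where axons are sparse. Check the result at full resolution before processing all 2 TB.

For offset sheets saved separately, register them as separate views or keep only the better side for each tile. If they fired simultaneously and axons are doubled within raw tiles, stitching cannot fix that. Those data may still show which regions are innervated, but counting or tracing axons would mean reimaging the affected part.

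If only small seam errors persist, fuse without blending so that each location comes from one tile. That largely removes duplicates, although you will need to join traces across the seams by hand.

Keep the sample in the dark until you are satisfied. Should you need it again, equilibrate it overnight in the imaging medium, align the sheets at depth, and acquire them sequentially with 15 to 20 percent overlap.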